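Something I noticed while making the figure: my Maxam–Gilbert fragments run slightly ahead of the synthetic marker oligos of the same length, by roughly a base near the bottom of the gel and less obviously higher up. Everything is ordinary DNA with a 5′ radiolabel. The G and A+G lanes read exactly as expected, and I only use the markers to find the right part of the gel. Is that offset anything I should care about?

No, that offset is expected. Piperidine cleavage leaves a 3′ phosphate on your labelled fragments, whereas synthetic markers normally end in a 3′ hydroxyl. The extra negative charge makes the fragments run faster, and it matters proportionally more for short ones, which is why the gap shrinks up the gel.

Keep assigning bands from the G and A+G lanes and using the markers for orientation. When labelling the figure, remember that the chemistry destroys the target nucleoside, so cleavage at position n gives a labelled fragment n − 1 nucleotides long. A legend note that the fragments carry 3′ phosphates and run slightly ahead of the markers is all you need.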